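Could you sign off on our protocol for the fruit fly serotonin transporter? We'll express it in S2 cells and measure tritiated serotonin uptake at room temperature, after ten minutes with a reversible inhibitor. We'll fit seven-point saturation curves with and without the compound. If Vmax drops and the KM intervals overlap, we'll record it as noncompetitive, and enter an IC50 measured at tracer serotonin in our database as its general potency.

Not quite yet, because your rule treats two uncertain estimates that overlap as proof that substrate makes no difference. Substrate does more than occupy a site. By driving a transport cycle, it alters the proportions of the states available for binding, and so can strengthen an inhibitor while barely disturbing the fitted KM.

The mammalian serotonin transporter behaves this way. Its slow return step leaves it facing inward during transport, and an inward-preferring inhibitor can be about three times as potent at high serotonin. Meanwhile, KM intervals from suppressed uptake can stretch over a fivefold range. I can't assume that the fly protein has the same slow step under your conditions. If it does, your database could give the wrong mechanism and understate potency wherever serotonin is plentiful.

Since a Vmax drop with overlapping KM intervals leaves substrate dependence open, test it directly. Take KM from your uninhibited cells, and run complete inhibitor dilution series together at about one twentieth of it, at KM, and at five times it. Confirm linear uptake at each, and keep the ten-minute preincubation throughout. Then estimate IC50(low)/IC50(high), with confidence limits. It should be near 1 for a pure noncompetitive inhibitor and near 20 for an uncompetitive one, while something like 3 would suggest mixed binding. Add those curves, enter each IC50 with its serotonin concentration, and I'll be glad to sign.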